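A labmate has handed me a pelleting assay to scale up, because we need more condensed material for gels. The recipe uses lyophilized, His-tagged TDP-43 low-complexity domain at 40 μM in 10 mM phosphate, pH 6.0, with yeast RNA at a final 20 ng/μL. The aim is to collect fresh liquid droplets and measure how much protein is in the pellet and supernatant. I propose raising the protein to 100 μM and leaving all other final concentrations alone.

Is there any reason that more protein would cost me the liquid droplets? There is when this fragment is dissolved in this phosphate buffer by itself. Under those conditions, going from 40 to 100 μM replaces fusing droplets with submicrometer ones that don't fuse, and I would want to see a more dilute sample before adding anything.

Our recipe contains 20 ng/μL yeast RNA, though. With that amount present, 100 μM protein forms fusing droplets within minutes. RNA is already part of what we study, so keeping it doesn't change the question either. The concern doesn't apply to this scale-up, and I can skip a dilution series or any pH troubleshooting.

That leaves the ordinary procedure.

1. I'll work out the amounts. Each 100 μL reaction needs 10 nmol of protein and 2 μg of yeast RNA in 10 mM phosphate at pH 6.0.
2. I'll use RNase-free tubes and buffer, follow the recipe's mixing order, and start a timer.
3. After 5 min at 25 °C, I'll take the usual quick microscope image for the notebook and set aside an aliquot as the total-protein sample.
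4. I'll spin the rest using the existing assay settings, draw off the supernatant without disturbing the pellet, and bring the pellet to the same volume in denaturing buffer.
5. I'll load equivalent fractions of total, supernatant and pellet, keeping the bands within the stain's linear range.
6. I'll divide the pellet signal by the sum of pellet and supernatant, and check that this sum agrees with the total.

Since RNA doesn't hold off aggregation, I'll keep to the same prompt schedule as before, with tubes labeled and the centrifuge ready before mixing. Replicates will all be spun at the same age.

I'm going ahead with 100 μM protein and the RNA unchanged at 20 ng/μL.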